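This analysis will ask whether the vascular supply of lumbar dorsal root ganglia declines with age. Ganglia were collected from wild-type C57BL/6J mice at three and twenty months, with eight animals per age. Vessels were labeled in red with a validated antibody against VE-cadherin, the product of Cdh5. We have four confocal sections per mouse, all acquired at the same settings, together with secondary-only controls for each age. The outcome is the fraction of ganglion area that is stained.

The usual approach is to threshold the Cdh5 signal and call it endothelium, which overestimates vascular area when that signal comes from a constitutive Cdh5-Cre reporter. The JAX 033055 driver also recombines nearly all dorsal root and nodose ganglion neurons, though it spares sympathetic stellate neurons. Its promoter is probably active briefly in the embryonic sensory lineage, and the excision lasts for life. Such material calls for a NeuN counterstain or a comparison with Tie2-Cre.

Our mice are wild type, and the antibody detects protein present at fixation. Nothing in these sections keeps a record of embryonic promoter activity, so we will use ordinary thresholding.

1. An analyst blind to age will outline each ganglion, leaving out folds and tears.
2. We will use the secondary-only controls to set a common threshold and to recognize and exclude autofluorescent age pigment.
3. We will divide stained area by outlined area and average the four sections from each mouse.
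4. We will report the difference between ages with a 95% confidence interval, treating each mouse as one observation.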